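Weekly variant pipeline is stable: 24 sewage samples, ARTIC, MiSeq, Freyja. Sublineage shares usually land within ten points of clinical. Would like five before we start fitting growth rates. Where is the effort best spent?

Spend it first on finding out how much of that gap belongs to the wastewater. With 100 clinical genomes a week, a 50% share already carries a 95% margin of ten points, and five takes about 400. Plot your existing differences against those intervals, then run six to eight samples in duplicate from raw sewage.

1. If duplicates agree and the gaps mostly fit the clinical intervals, the assay is fine. Pool clinical data over two or three weeks, match the catchment, and allow for wastewater leading by up to a week or so.

2. If duplicates disagree, increase the genomes going in, which is the likeliest laboratory gain. Aim for roughly 1,000 copies per reaction by concentrating more sewage, removing inhibitors or pooling replicate RT-PCRs. Extra reads would only resample the same molecules.

3. If particular lineages are consistently off, look for amplicon dropout and update the primers and Freyja barcodes. With one barcode per lineage, genomes sharing a neighbor's mutations can still shift abundance between close relatives, despite good depth and tight bootstraps. Try WEPP, which fits individual genomes from the full phylogeny before summing by lineage, and check the gain on simulated mixtures of real local genomes. Merge relatives you still can't separate into identical groups in both datasets. Then reprocess the whole series with one tree or barcode version.

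I wouldn't wait for five points to start fitting. A constant multiplicative bias shifts the intercept of a multinomial logistic model and leaves the growth advantage intact. Misallocation between relatives can change the slope, though, so start with broad groups. Allow for overdispersion, and record the date of any protocol change, because a step in bias can masquerade as growth.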